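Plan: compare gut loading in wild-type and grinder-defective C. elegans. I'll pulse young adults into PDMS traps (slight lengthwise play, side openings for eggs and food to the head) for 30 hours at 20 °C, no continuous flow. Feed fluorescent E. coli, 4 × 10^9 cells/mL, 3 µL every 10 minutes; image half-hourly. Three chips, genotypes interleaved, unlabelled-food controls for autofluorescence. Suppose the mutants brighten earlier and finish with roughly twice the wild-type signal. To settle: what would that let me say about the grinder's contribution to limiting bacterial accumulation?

Thirty hours is a long time in a trap, so could stress or poor feeding create the difference? The worms can shift a little, eggs can leave, and dense food reaches the head every ten minutes, about 10^7 cells per pulse. Starvation and egg crowding are therefore unlikely. Interleaving also gives both genotypes the same confinement and food supply. The traps would have to affect the mutants selectively enough to double their signal, and the likeliest selective effect, poorer feeding in worms that already eat inefficiently, would shrink the gap. Confinement doesn't change the reading.

The unlabelled-food controls account for gut autofluorescence, and earlier brightening fits the expected mechanism: more bacteria pass through the pharynx intact and persist in the lumen.

If the pattern holds across the three chips, I can say that a working grinder delays and limits bacterial accumulation in the gut, with defective grinding giving roughly twice the load at 30 hours, measured as fluorescence rather than as viable counts.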